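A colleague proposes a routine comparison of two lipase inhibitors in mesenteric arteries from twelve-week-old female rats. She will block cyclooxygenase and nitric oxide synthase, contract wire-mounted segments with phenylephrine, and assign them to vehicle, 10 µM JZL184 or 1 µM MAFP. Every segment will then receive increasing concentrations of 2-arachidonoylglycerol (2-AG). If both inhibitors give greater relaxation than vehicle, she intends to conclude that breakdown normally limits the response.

The preparation suits the question, but both inhibitor concentrations should come down, and the design needs segments that receive no 2-AG.

JZL184 above 300 nM and MAFP above 30 nM may relax these arteries by themselves. How much, and from exactly what concentration, is not established. Because every segment in her plan receives 2-AG, she could not cleanly separate such a loss of tone from potentiation. Agreement between the inhibitors would not settle it, since both could have the same problem. She might also be left with too little contraction for a usable curve.

Micromolar concentrations are unnecessary here. Both 300 nM JZL184 and 30 nM MAFP enhance relaxation to 2-AG under her conditions by protecting it from rapid breakdown. I recommend the following revision.

1. Adopt those two concentrations, each with a matched vehicle.
2. For each inhibitor, contract a pair of segments and give one inhibitor alone and the other vehicle. Follow tone for the 40-minute incubation and the full time a curve would occupy. Do this in a few pairs.
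3. Accept the concentration if tone holds as well as with vehicle. If it drops further, lower the concentration and repeat the comparison.
4. Incubate fresh segments with the accepted concentration or vehicle for 40 minutes. Add 2-AG cumulatively from 1 nM to 10 µM against a steady phenylephrine contraction.
5. Run parallel anandamide curves for specificity. Neither inhibitor enhances these at the low concentrations.
6. Compare the area under each relaxation curve with that of its vehicle partner.

If the inhibitor-only segments hold their tone and the 2-AG areas increase while the anandamide areas do not, she should conclude that breakdown limits relaxation to 2-AG.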